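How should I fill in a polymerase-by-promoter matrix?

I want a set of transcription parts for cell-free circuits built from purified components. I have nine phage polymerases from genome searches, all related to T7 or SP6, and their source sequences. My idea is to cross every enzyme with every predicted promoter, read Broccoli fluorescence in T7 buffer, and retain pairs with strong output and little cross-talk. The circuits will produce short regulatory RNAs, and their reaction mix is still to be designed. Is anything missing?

A matrix made only in T7 buffer could list a pair as weak when it can give several times that signal. Some mined polymerases in these families peak near pH 6.5, where aptamer fluorescence is roughly two to six times its value at 7.5. Only a small part of the gain remains at 7. Since your mix is still open, collect both conditions before pruning.

Start with the promoters, which can influence the result as much as pH. For genomes with promoter-like motifs, make the consensus and a few variants to find one that each enzyme recognises.

Then run the matrix at 6.5 and again at 7.5, including T7 with its own promoter. You can use a 240-nucleotide Broccoli transcript, 10 µM DFHBI-1T and a 4-hour incubation at 37 °C. Make sure the buffer holds its pH, as Tris is a poor choice under 7. Should you want fuller profiles, cover 6 to 9 in steps of 0.5. Whole-unit steps can pass straight over the maximum, and a low reading at 6 says little about 6.5.

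Shortlist each pair on its stronger reading, but keep both tables. Parts that share a tube also share a pH, so once you fix the circuit's pH, compare output and cross-talk using that table alone.

Finally, check your real transcripts. The increase is known for aptamer fluorescence, and pH effects on the reporter could account for some of it, so your regulatory RNAs may not rise in step. Transcribe their templates in parallel at measured pH 6.5 and 7.5 in one buffer spanning the two. Bis-Tris propane is a reasonable first attempt, to be adjusted as necessary. Put equal reaction volumes on a denaturing gel and compare full-length product.

Build the panel from pairs that deliver those RNAs, with little cross-talk, at the pH you select for the circuit.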